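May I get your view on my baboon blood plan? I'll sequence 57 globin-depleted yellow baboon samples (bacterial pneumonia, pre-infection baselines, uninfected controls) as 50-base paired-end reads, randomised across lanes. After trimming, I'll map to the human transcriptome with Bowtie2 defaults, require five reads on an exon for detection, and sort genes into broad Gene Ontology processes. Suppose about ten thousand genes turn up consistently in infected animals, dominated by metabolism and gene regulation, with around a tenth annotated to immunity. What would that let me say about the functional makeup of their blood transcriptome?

Let's start with what has to happen for a gene to reach our list. Baboon reads must align to a human transcript, and five must land on an exon. We then count that gene once, however abundant it is.

Could the aligner selectively lose a functional class? Baboon and human coding sequences differ by roughly a few percent, so a 50-base read typically carries one or two mismatches. Bowtie2's defaults tolerate about five at high-quality bases, provided a seed matches, and mapping to transcripts largely removes the splicing problem. We will lose more reads from fast-evolving genes, including MHC genes and some immune receptors, and miss genes without human counterparts. But even halving the reads leaves a reasonably expressed gene well above our threshold. To move immunity from a tenth to a fifth, we would need over a thousand missing immune genes. Losses on that scale are implausible, so a different aligner should change the margins and leave the broad ranking intact.

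We should also ask how much of the pattern comes from the annotation. Metabolism and gene regulation are huge, overlapping categories that lead the list in almost any tissue. That leaves the description valid, but it means that a tenth of genes being immune-related tells us little about their share of the RNA or the strength of the response.

So we can say that infected baboons' globin-depleted blood consistently expresses about ten thousand genes identifiable through human counterparts, mostly annotated to metabolism and regulation, with roughly a thousand linked to immunity. That is a sound broad inventory, with a probable slight undercount of divergent immune genes. We would expect a similar outline in the healthy animals, so to say what pneumonia changes, we should compare expression levels against the baselines and uninfected controls.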